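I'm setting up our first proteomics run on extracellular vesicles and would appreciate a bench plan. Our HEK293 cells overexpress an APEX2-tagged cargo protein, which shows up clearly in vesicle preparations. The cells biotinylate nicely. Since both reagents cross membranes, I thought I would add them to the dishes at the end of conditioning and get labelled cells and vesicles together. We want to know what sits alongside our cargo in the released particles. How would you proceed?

The change that matters most is to pellet your vesicles before labelling them. In the dish, expect labelled cells but an essentially blank vesicle lane, which later concentration will not rescue. Dilution is the proposed explanation, although cells or medium might also consume peroxide or quench radicals.

1. Condition medium containing vesicle-depleted serum for about 48 hours. Collect it before adding reagents, and label the cells on their own.
2. Spin at 300 × g for 10 minutes and 2,000 × g for 20 minutes. Skip any 10,000 × g spin if you want larger vesicles too.
3. Ultrafilter to about a tenth of the volume and precipitate with polymer. Prepare extra pellets for controls.
4. Overlay the intact pellet with 500 µM biotin-phenol for 30 minutes, then add H2O2 to 1 mM for one minute. Avoid dislodging it whenever you change solutions.
5. Quench and wash with 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Lyse in RIPA containing these quenchers.
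6. Probe about 25 µg per lane with streptavidin-HRP. You need a smear well above that of a no-peroxide pellet, however good the cells look.
7. Confirm that the fusion, Alix and CD81 are present and calnexin is absent. If the fusion is weak, look for pellet loss and start with more medium.
8. Capture on streptavidin beads, checking for a strong eluate and faint flow-through before mass spectrometry. Process an unlabelled pellet too, since polymer brings down contaminants.

Read your hits as possibly co-packaged proteins. The labelling radius of roughly 20 nm spans much of a small vesicle, so it cannot establish binding.

The supporting evidence is qualitative and covers only one fusion, which makes step 6 essential. No minimum vesicle concentration is known, and serum-free medium, concentrated suspensions and ultracentrifuged pellets remain untested.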